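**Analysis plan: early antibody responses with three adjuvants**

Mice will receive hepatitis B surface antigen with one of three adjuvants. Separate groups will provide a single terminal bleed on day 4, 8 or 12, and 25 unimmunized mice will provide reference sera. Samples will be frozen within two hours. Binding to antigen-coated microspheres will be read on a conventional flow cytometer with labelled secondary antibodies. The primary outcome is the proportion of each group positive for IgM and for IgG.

Untreated serum could understate these proportions, because active complement can reduce bead fluorescence roughly two- to tenfold. Weak responders would be misclassified even with passing controls. Higher dilution alone will not be used as a remedy, since it can restore abundant IgG without revealing scarce IgM.

Published experience with heating is mixed, so a pilot will determine sample treatment. Sera representing each day and the reference group will be split, and one aliquot will be heated once at 56°C for 30 minutes before dilution. Pairs will be acquired together at 1:20, 1:40, 1:80 and 1:160. Interference will be suspected where heated-to-unheated median fluorescence ratios clearly exceed reference ratios, or where dilution increases untreated signal.

Positivity will require a reading above the reference mean plus three standard deviations, matched for isotype, dilution and treatment. Heated signals must decrease with dilution, and uncoated microspheres must remain near background.

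All groups will be tested heated at 1:20 unless another condition separates weak positives better. Heating will be dropped if it gives no improvement.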